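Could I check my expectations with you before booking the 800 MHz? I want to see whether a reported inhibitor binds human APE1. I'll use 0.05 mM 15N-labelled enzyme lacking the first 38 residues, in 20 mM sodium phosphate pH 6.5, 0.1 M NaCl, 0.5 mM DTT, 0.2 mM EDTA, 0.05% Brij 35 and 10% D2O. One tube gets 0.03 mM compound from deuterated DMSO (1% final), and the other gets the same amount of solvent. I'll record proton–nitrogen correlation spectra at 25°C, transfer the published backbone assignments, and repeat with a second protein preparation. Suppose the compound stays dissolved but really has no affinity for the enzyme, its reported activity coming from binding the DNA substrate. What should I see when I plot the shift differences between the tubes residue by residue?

A shift difference needs something to differ in the protein's environment between your tubes. There is no DNA present, so the compound's real partner is missing, and the DMSO is matched.

I did consider the Brij 35, which at roughly 0.4 mM is above its critical micelle concentration and could contact the protein. However, both tubes contain the same amount, so any such shifts subtract out. The compound would have to change the detergent's interaction with APE1 appreciably, which is unlikely at 0.03 mM. At worst, a few peaks may need care when you transfer assignments. A pH mismatch could move peaks near histidines at pH 6.5, but 0.03 mM compound will hardly disturb 20 mM phosphate, especially if you split one protein stock between the tubes.

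You should see superimposable spectra and a flat plot, with combined shift differences at the noise level, roughly 0.01 ppm or less. Expect no cluster at the DNA-binding site and no selective intensity loss. A few weak or overlapped peaks may exceed a standard-deviation cutoff, but they shouldn't form a reproducible patch in the second preparation. That would mean no detectable binding under these conditions, while demonstrating the DNA mechanism would take a separate experiment.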